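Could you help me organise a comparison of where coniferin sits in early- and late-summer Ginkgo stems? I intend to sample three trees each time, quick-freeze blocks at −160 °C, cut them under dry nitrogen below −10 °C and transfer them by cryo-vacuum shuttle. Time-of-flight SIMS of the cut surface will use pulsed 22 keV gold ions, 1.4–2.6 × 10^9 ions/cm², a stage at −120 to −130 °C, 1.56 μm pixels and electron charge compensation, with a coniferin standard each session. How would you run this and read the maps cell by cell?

I start from the fact that static SIMS grew up on flat, dry, involatile solids, and it relies on a surface that stays put and doesn't charge. Frozen stem is insulating and largely ice. The electron compensation handles charging, but will the ice last? At −120 to −130 °C, I estimate sublimation at roughly 0.1 to 1 nm per minute. Distorting cells tens of micrometres wide would take micrometres of loss, so there is a wide margin. Nor should the beam melt it, since the pulsed heat load is tiny and the dose is hundreds of times below the usual static limit.

Cutting is the warmest step, and ice crystals could coarsen there and push solutes aside. Without thawing, that should mostly rearrange material within a cell, which matters little when I am comparing whole cells.

The method also needs a distinctive ion. Coniferin and sucrose both give potassium adducts at nominal m/z 381, so I would map coniferin's aromatic fragment at m/z 180. Lignin can contribute there, but signal filling lumina is distinguishable from wall signal, and mature wood shows the background.

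I would therefore run it as planned. I'd sample at matched stem positions and times of day, cut transverse faces as cold and quickly as practical, and keep the time before imaging similar. Each session would mix both seasons and include frozen coniferin and sucrose standards, with water-cluster ions confirming hydration. Afterwards I'd image the same face by cryo-SEM, outline the cells, and follow radial files from phloem through cambium to mature xylem. For each lumen, I'd sum the marker counts and normalise to total ions, pooling neighbours if counts are sparse. I'd align seasons by developmental stage, because the differentiating zone narrows in late summer, and summarise by tree. That should give a sound comparison of where coniferin sits, with intensities read as semiquantitative.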